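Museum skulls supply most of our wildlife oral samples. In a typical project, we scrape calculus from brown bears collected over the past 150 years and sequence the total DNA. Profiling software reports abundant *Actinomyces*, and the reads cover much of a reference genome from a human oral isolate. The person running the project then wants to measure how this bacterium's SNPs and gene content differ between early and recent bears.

The reference came from a human, while the reads came from bears, whose oral species may never have been sequenced. Several could map to that one genome, making species turnover look like evolution. Even in human calculus, *Candidatus* Tannerella abscondita maps to its sister *T. forsythia*, and because it lacks prtH and forsylisin, pooling them suggests a virulence gain that did not happen. The frequency of this error in other genera is unknown, so check as follows. Step 3 matters most.

1. **Assemble and bin each skull's reads separately.** This recovers genomes without presuming their identity. Require at least 50% completeness and under 10% contamination, and aim for 90% and 5%.
2. **Gather genomes from the entire genus.** Include isolates and historical and modern bins, because named species leave out hidden relatives.
3. **Define species at 95% average nucleotide identity using dRep.** Check for matching clades with universal and species-derived markers, since a cutoff can split a natural group. Consider uniting clusters at 93–95% that the tree cannot distinguish.
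4. **Plot bin quality against the tree.** Incomplete or contaminated genomes can create spurious groups, particularly singletons.
5. **Map to all cluster representatives at once.** Reads can then find their best match. Mark mixtures, label unassembled samples provisional, and align SNPs species by species.
6. **Build a uniformly annotated pangenome.** Compare collection periods within species, since a trend that separation erases came from sampling different organisms. Search relatives from other mammals, where a shared gene argues for loss over recent acquisition.
7. **Verify missing genes in the reads.** Repetitive genes often fail to assemble. Leave absences near 35% GC unresolved in old specimens, because degraded DNA may lose such genes altogether.
8. **Reexamine outliers.** Unusually many SNPs or shared missing genes can signal misidentification, but return to step 3 to decide, because absences cannot establish species.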